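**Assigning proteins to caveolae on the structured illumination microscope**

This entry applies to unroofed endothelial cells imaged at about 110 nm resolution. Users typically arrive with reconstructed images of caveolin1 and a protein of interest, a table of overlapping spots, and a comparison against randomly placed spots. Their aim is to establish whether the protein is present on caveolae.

Overlapping spots arise whenever two labels lie closer than the instrument can resolve, whether they share a structure or occupy adjacent ones. Because caveolae often abut clathrin coats, a coat protein can pass both random-placement and uniform-membrane controls.

1. Include clathrin as a third channel in every specimen. Total overlap cannot distinguish a coat protein from one that binds a minority of caveolae.
2. Prepare matching cavin1 and dynamin2 specimens. They show how caveolar and clathrin-associated proteins, respectively, score on this instrument.
3. Mark each caveola as positive or negative, starting with above-background signal within 75 nm of its center and checking that radius against cavin1. Individual scores preserve subsets that averaging would dilute.
4. Tally caveolae near and far from clathrin edges separately, because spillover affects the near group. Divide them at one caveolar radius plus the resolution, here about 160 nm. This rule is unvalidated, so test other distances.
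5. Accept the assignment only when the far group exceeds chance and dynamin2, since adjacency could explain the rest. Take doubtful cases to correlative platinum replica electron microscopy, which shows the coats directly.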